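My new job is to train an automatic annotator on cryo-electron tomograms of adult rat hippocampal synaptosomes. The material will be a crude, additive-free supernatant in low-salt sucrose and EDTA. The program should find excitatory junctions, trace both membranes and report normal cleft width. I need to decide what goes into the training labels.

Ordinarily I would use a single synapse label, but that would blend two spacings into a mean that depends on their proportions. In this material, terminals with an open postsynaptic patch have clefts some 30% wider than intact cultured synapses. Those with a sealed postsynaptic compartment stay near the cultured width. Before the program calls either width normal, I need intact synapses traced by identical rules. I will label each junction open or sealed before tracing, and have the annotator return two width distributions.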